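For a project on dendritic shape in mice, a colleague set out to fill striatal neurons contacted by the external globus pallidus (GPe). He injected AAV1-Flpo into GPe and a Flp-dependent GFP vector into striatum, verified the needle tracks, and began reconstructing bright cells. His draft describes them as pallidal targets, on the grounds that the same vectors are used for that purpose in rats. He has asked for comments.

Compare the GFP cells' distribution with those of GPe terminals and retrogradely traced neurons before reconstructing any more. Striatum projects back to GPe, so AAV1 has two routes into these cells, and accurate needle placement excludes neither. There is no need to abandon the design. In rats, 7 × 10^12 vg/mL appears to label chiefly recipients despite that heavy return projection. Findings are inconsistent across labs, however, and your mice need their own test.

1. Use mouse atlas coordinates, leave a week between Flpo and reporter injections, and allow more than two further weeks for expression.
2. In other mice, place 5% FluoroGold at the identical GPe site, and perfuse after four days or longer.
3. Label GPe axons in a further group. Check that the boutons carry VGAT rather than VGluT1 or VGluT2, because stray motor cortical or thalamic labeling would also favor matrix.
4. Reveal striosomes with a mu-opioid receptor antibody. Beside each, draw an equally sized matrix region, keeping within the reporter's reach.
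5. Calculate matrix/(matrix + striosome) per mouse for GFP somata, FluoroGold somata and boutons.

Look at the references first, because everything depends on their disagreeing. In rats, boutons strongly prefer matrix while tracer-filled cells divide about evenly. If your two references look alike, the comparison says nothing about direction. If they differ, GFP following FluoroGold suggests retrograde uptake, and GFP shifted strongly toward the boutons supports transsynaptic spread.

With a matrix bias, the retrograde share is roughly at most (1 − GFP fraction)/(1 − FluoroGold fraction). That ceiling counts every striosomal GFP cell as retrograde, and it presumes similar retrograde sampling by virus and tracer and equal reporter performance across compartments. Verify that the same capsid carrying a constitutive reporter labels striosomes.

Finally, write "putative targets" unless you confirm individual cells by optogenetic recording. Use cesium chloride in the pipette, as these probably distal inputs are easily missed with potassium chloride.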